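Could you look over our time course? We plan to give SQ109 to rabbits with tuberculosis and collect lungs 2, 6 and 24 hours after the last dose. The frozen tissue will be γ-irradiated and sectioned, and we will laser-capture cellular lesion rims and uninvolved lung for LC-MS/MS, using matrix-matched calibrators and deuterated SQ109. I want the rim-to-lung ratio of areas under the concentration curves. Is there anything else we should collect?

Yes, collect tissue for unirradiated homogenates of both regions from every rabbit. In your preparation, captured rims read about tenfold below whole cellular lesion homogenates, while captured lung reads only about 2.5-fold low. Your exposure ratio would come out roughly a quarter of the homogenate ratio. Standards added at extraction cannot see drug lost earlier or left in the section, and the gaps remain even with quick, careful work.

1. Pair each captured sample with the closest anatomical match. Choose cellular lesions, and remember that scaling a rim to a whole lesion can hide a real difference.
2. For each tissue, divide homogenate concentration by captured concentration, and take the geometric mean across pairs as its factor.
3. Multiply each captured value by its tissue's factor.
4. Confirm that scaled values follow the homogenates across rabbits and at all three times. That demonstrates consistency only, because you are taking the homogenates as correct.

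If they follow, integrate the scaled curves and report the ratio of those areas.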